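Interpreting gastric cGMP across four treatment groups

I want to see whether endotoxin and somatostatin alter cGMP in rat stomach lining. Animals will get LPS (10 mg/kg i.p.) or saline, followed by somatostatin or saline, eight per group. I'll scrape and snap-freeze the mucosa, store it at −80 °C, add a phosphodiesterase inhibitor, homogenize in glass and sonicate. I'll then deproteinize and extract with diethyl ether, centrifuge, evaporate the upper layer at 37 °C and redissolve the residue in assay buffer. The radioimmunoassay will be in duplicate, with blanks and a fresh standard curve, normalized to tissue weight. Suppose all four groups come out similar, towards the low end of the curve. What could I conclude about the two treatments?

Cyclic GMP is a charged, water-soluble nucleotide, so during ether extraction it stays in the lower aqueous layer. Ether floats and removes lipids and, if used for deproteinizing, trichloroacetic acid. By evaporating the upper layer, you would assay the wash and leave nearly all the cGMP behind.

You could therefore conclude nothing about LPS or somatostatin. All four groups would read near background whatever their true levels, and a good standard curve would not reveal the loss because the standards bypass extraction.

Discard the ether, then dry and assay the aqueous layer, checking recovery with cGMP spiked into homogenate. Any aqueous layers you have kept frozen may still be usable.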